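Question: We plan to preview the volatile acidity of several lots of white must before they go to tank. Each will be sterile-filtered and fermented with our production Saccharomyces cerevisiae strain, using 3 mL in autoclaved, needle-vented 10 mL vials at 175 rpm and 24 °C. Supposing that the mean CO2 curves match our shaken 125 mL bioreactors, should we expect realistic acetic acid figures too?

Best answer: Acetic acid bacteria come to mind first, but filtered must and sterile vials should keep them out. The weak point is using one measurement to vouch for another, when the model is far more exposed to air than the real thing. Two cultures can consume sugar at the same pace while leaving quite different by-products, since these account for so little of the carbon.

Your tanks will see little oxygen, whereas a swirling 3 mL probably takes up a good deal, and weight loss won't reveal it. Expect acetic acid and acetaldehyde to come out far too high, with coefficients of variation that can exceed 25%. You could end up downgrading sound must.

That direction is a particular fact about this setup. With 5 mL, shaking tends to lower acetic acid, so merely topping up the vials could exchange a false alarm for false reassurance.

Fill to 5 mL and turn the shaker off, which should also give the closest replicates. Results aren't uniform across laboratories, so run one lot both your way and this way, with six vials each. Once sugar is under 1.5 g/L, compare the scatter and the concentrations. Ordinary wine has roughly 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde. If both are high only in the shaken vials, suspect excess aeration and use static ones for the preview.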